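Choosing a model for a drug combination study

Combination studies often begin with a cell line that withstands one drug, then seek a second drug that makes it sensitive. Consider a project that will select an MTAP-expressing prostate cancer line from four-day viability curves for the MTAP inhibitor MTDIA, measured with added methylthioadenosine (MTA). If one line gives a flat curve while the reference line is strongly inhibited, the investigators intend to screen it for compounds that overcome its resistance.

Such a screen depends on there being resistance to overcome, and a four-day curve cannot establish that. Cultured prostate cancer lines respond slowly to MTDIA with MTA. They seem unaffected at nanomolar doses in the first four to six days, but those doses inhibit them by day 12. An apparent sensitizer might therefore only hasten a response that would have occurred anyway. Inhibition of the reference line verifies the compound without verifying the exposure time for the candidate.

The candidate is qualified in a 12-day experiment with four arms: vehicle, 100 nM MTDIA, 20 µM MTA, and the two together. Medium and compounds are replenished at two-day intervals, and cells are counted and given more room at four-day intervals. Added MTA is required because these cultures do not respond without it, however faithfully the 12 days are completed. The MTA-only arm provides the baseline.

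A line whose combination count falls clearly below that baseline is a responder and should be rejected as a resistance model. The screen should proceed with a line that still matches its MTA-only control on day 12.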